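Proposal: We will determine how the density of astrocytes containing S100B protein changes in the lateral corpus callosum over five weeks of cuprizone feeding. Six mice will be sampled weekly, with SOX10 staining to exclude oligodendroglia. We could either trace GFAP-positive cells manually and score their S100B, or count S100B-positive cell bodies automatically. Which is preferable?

Review: Counting through one selective label invites concern, since variants that it cannot recognise disappear from totals. Detergent agarose gels, for instance, overlook fragile or small protein assemblies and make unlike samples look alike. Here the equivalent would be lateral astrocytes without S100B, which can make up a third of GFAP-positive cells, although they are scarce at the demyelinating midline.

That error requires a total that includes the unrecognised variants, and you seek none. A cell without S100B is outside your population by definition. Coverage of the intended cells should decide the marker, and here it favours the convenient one. Use the automated S100B count, excluding SOX10-positive cells as planned.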